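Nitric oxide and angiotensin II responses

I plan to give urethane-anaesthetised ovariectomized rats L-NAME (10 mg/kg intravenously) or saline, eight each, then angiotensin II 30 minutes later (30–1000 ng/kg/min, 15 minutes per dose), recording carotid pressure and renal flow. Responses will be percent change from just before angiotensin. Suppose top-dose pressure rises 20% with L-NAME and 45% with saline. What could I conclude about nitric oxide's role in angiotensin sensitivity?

Let's start with where each group stands just before angiotensin. Percent change only removes a baseline difference if the response scales with that baseline. But this dose of L-NAME is itself a strong, sustained pressor, probably adding roughly 30–50 mmHg by the time we take our reference reading.

We can try illustrative numbers. A saline rat starts at 95 mmHg and rises 45%, gaining 43 to reach 138. An L-NAME rat starts at 135 and rises 20%, gaining 27 to reach 162. The apparently less responsive animal ends at the higher pressure. Even an identical 43 mmHg rise would read as only 32% after L-NAME, so the denominator alone explains about half our gap.

Would absolute changes rescue us? Only partly, because the L-NAME animal also has less room to respond. Its vessels are already constricted, and cardiac output falls as afterload rises. At the top angiotensin dose we may well be measuring the highest pressure the anaesthetised circulation can sustain, which could explain the rest. Renal flow has a related problem, since L-NAME will already have lowered it. Also, sensitivity concerns the position of the dose-response curve, which one near-maximal response cannot tell us.

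So we could conclude only that angiotensin adds a smaller fractional pressure rise after L-NAME. We could not conclude that nitric oxide supports angiotensin sensitivity. The likeliest explanation is the raised baseline and reduced headroom, and the result is compatible with nitric oxide normally opposing angiotensin. We should report absolute pressure, flow and renal resistance throughout, and compare low-dose responses and half-maximal doses where the curves allow. To separate the explanations, we can add a group preconstricted to the same pressure with phenylephrine, and ideally an L-NAME group whose baseline is restored with a titrated nitric oxide donor.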